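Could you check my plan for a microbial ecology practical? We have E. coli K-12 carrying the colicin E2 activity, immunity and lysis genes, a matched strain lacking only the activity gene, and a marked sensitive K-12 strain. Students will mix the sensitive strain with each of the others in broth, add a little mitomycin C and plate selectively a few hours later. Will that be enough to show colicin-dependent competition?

Inducing with mitomycin C is the standard approach, and its weakness is that expression does not guarantee release. A bacteriocin without a lysis gene, such as syringacin M, may stay inside cells until the mixture is dried, with suppression appearing on regrowth. Your producer has its lysis gene, however, so induction also releases the colicin. No drying is needed.

Go ahead, using a dose the sensitive strain tolerates alone and including untreated mixtures. Have students calculate log10(sensitive CFU with mutant / sensitive CFU with producer). Positive values indicate colicin-dependent suppression.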